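The Orc4-R267A mutation is supposed to reveal what ATP hydrolysis contributes to the yeast complex that marks replication origins. In demanding buffers it also spoils ATP-stimulated DNA binding, making hydrolysis seem more important than it is. Any supposedly selective change can do this when two activities share structure.

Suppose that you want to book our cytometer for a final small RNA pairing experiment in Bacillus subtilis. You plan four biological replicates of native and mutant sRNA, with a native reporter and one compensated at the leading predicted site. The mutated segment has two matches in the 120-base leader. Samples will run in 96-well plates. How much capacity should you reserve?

Your sample count assumes a selective mutation, yet the altered piece may support two activities and lose both. The leading duplex corresponds to hydrolysis, and the other to the forgotten DNA binding. If repression needs both, your booking would deliver a well-replicated false negative.

We can't say that your pair behaves this way, but identical sRNA bases can bind two sites, defeating single-site rescue or letting wild-type repression persist. Before booking, check the leader and early coding region for further matches. For two sites, bring native, first-site, second-site and doubly compensated reporters, each with empty vector and both sRNAs. Reserve 48 wells plus instrument controls, and calculate repression separately for each reporter before deciding against pairing.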